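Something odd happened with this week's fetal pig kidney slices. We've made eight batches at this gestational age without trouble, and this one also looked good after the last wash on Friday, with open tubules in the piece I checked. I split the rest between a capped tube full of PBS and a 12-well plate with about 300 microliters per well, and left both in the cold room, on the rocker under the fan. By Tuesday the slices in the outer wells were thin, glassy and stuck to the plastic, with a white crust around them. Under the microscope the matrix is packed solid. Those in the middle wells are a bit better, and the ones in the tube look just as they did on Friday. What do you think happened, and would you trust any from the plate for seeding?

They almost certainly dried out. The fan evaporated those small volumes over four days, fastest in the outer wells, while rocking probably left the slices exposed. The white crust is PBS salt, and the glassy, solid matrix is collagen that collapsed as it dried. The unchanged slices in the tube show that the batch itself is fine.

I'd seed only from the tube. Discard the outer slices, because air-dried matrix rarely reopens fully. The middle ones have probably had partial drying and concentrated salt too, so they could seed differently even if they look recovered.

If you're short of material, flood the middle wells with sterile PBS, let the slices release without scraping, and soak overnight at 4°C with a few changes. Section one or two beside a tube slice, comparing thickness and open tubules. If they match, use the remainder for pilot work only, labeled separately, after your usual sterilization and equilibration in medium.

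Store future batches in full, capped tubes, with no rocking once washing is finished. If you need a plate to keep slices separate, use about 2 mL per well, seal it with Parafilm and keep it in a closed box with damp tissue, away from the fan.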